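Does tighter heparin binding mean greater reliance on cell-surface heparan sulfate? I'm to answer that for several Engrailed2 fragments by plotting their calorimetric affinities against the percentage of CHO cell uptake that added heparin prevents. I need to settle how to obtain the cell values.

Those percentages come from mixtures in which heparin can push uptake either way. On CHO cells at 37 °C, low doses of long chains lift one cationic protein's signal as much as fivefold, and high doses block it. Another cationic peptide is inhibited at low doses too, so matching ratios won't protect me.

I'll titrate heparin from zero through to inhibition for every fragment. For the plot against affinity, though, I'll use the share of uptake lost after heparinase treatment, measured with no heparin added.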